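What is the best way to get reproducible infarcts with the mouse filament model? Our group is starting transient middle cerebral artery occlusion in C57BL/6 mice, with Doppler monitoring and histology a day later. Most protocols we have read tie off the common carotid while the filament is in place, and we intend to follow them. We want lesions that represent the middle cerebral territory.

Skip that carotid tie. Many C57BL/6 mice, about half, depend on carotid blood to fill the posterior cerebral artery because its basilar link is missing. Tying can therefore kill hippocampal and thalamic tissue as well, making lesions roughly twice as big. Keep the vessel flowing by entering through the external carotid stump. At the same time, close the pterygopalatine artery temporarily to curb collateral supply, and choose a coating about 1.5 mm long so the posterior artery's opening stays clear. Experience across labs is mixed, so verify posterior sparing in your own sections.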